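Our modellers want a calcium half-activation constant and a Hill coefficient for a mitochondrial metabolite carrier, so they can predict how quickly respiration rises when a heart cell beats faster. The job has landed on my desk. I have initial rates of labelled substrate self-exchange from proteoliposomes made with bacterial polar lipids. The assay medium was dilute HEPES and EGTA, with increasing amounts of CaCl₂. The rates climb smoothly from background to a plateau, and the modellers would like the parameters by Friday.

Before fitting anything, I need to know what this curve describes. Calcium was the only divalent cation on offer, so the titration also supplied counter-charges to the negative lipid headgroups. At low ionic strength, that alone can restore uptake. I could end up giving the model a property of our liposomes as though it were a protein switch.

I'll make fresh vesicles with 5 mM EGTA and about 3 mM MgCl₂, then repeat the series at a constant 1.5 mM free Mg²⁺, with magnesium in the washes too. Because both metals compete for EGTA, I'll calculate each mixture with an equilibrium program and readjust the pH. Alongside it I'll run the transport domain alone and a folded mutant with its calcium ligands changed to alanine, expressing rates per mole of incorporated protein.

If only the wild type responds, I'll fit the new curve. If all three are active and flat, these data support no activation term. If the isolated domain still needs calcium, I'll titrate magnesium until its uptake plateaus and try again.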